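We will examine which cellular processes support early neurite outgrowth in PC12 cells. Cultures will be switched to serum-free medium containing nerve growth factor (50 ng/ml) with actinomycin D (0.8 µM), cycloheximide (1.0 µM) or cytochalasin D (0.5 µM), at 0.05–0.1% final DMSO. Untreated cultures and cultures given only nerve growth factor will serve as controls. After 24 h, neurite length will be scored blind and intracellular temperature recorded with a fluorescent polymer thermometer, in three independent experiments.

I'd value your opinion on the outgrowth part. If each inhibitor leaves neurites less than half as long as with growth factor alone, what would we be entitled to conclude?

The relevant comparison is between growth factor plus inhibitor and growth factor alone. Serum withdrawal, growth factor dose and timing are shared, so their direct effects should cancel. Two things besides the intended inhibition could differ.

The first is DMSO, which the controls lack and which therefore does not cancel. To explain the result, however, 0.05–0.1% would have to halve neurite length by itself. PC12 cells generally tolerate this range well, and substantial solvent effects are expected nearer 1% and above. Matching the solvent in the control would be tidy, but its absence is not a credible explanation for so large a reduction.

The second is cell health, since serum-free cells might tolerate the drugs poorly and dying cells retract their neurites. This would have to affect much of the scored population. Nerve growth factor supports short-term PC12 survival largely without new RNA or protein synthesis, and these are conventional doses applied for only a day. Some loss is plausible, especially with actinomycin D, but widespread death would be evident during scoring and is unlikely to dominate measurements of attached, intact cells.

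The result would therefore support the conclusion that normal early neurite outgrowth in response to nerve growth factor depends on transcription, protein synthesis and actin polymerisation. This fits the need of unprimed PC12 cells for new gene expression and of growth cones for dynamic actin. It would establish a requirement for each process under these conditions, without ranking their contributions or identifying the genes involved.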